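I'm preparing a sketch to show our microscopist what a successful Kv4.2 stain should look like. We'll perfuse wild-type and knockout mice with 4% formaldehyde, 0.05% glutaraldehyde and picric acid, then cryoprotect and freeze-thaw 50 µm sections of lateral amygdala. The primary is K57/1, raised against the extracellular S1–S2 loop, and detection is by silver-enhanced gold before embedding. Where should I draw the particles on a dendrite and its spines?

People often fear that glutaraldehyde will destroy the signal, but your 0.05% is compatible with this antibody. What gives me pause is that your only clue to the side of the membrane is the origin of the immunogen. Turning that into a picture assumes that the topology model is right, that processing preserves the arrangement, and that the antibody binds its intended site. Those assumptions go untested, yet the picture becomes the standard by which real sections are judged.

Following the loop's position, you would draw gold outside the dendrite, and your microscopist could then reject a perfectly good stain as background or displaced silver.

In aldehyde-fixed rodent amygdala, K57/1 labels the cytoplasmic side. You couldn't have deduced that, and it remains unexplained. Grain size and oblique sectioning don't account for it, since peroxidase product also lies inside dendrites and replicas label on the protoplasmic face. The evidence is qualitative, and doesn't overturn the channel's native topology.

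Draw particles lining the inner edge of the extrasynaptic membrane, on both shaft and spines. Mark the predicted epitope outside with a different symbol. Ask your microscopist to score both sides wherever the membrane is cut cleanly across, and run an antibody against the intracellular C-terminus on neighboring sections. Accept the inner labeling if it matches that antibody and is missing from your knockouts.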